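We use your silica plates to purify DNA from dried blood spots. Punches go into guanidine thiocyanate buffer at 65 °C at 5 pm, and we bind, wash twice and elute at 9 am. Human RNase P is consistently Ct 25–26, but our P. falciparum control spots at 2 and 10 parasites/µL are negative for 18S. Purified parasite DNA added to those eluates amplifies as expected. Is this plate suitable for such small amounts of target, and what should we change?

Silica plates can work at these densities, and I'd first suspect the 16 hours at 65 °C. Overnight lysis in hot guanidine can make scarce falciparum DNA undetectable even as human DNA recovery improves, so good RNase P doesn't validate your negatives. Your spike argues against inhibition but doesn't test recovery.

Shake for one hour, then bind, wash and elute immediately. If you need a break, leave the punches dry until morning or keep finished eluates cold. Why and when the loss begins is unclear, so compare one hour with overnight on at least three matched weak spots each, in duplicate, judging by 18S. Re-extract negatives from any batch whose weak control failed.

Input is the other likely limit, as a 3 mm punch at 2 parasites/µL holds only about six parasites. Use a 6 mm punch or two, elute in 50 µL and test 5 µL in triplicate.

Include a 100 parasites/µL spot, and spike another lysate just before binding. If that spike is lost, check the binding alcohol and add carrier RNA. If it survives but controls still fail, make fresh spots or switch to varATS.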